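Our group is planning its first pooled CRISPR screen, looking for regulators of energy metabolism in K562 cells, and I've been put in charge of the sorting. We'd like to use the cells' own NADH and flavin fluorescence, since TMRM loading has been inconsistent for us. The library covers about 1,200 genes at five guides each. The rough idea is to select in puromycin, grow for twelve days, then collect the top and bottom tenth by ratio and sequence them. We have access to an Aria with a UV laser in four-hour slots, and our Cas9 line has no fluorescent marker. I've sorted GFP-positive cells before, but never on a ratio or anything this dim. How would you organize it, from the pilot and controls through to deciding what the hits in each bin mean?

I'd pilot with real knockouts first, since drugs can give much larger shifts than your hits will, and sometimes in the opposite direction.

1. Check that the guide vector is also nonfluorescent. Read NAD(P)H with 355 nm excitation and a 450/50 filter, and flavins with 488 nm and 530/30. Use a far-red viability dye.

2. Establish the range with 1 µM rotenone, which should raise NAD(P)H/flavin within 15 minutes, and FCCP titrated around 1 µM, which should lower it.

3. Test two guides each for NDUFS2 and the mtDNA helicase TWNK against nontargeting controls at days seven and twelve. Mix, sort and sequence them, and proceed if they enrich severalfold in either bin. Otherwise, try a sensor such as SoNar.

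4. For 6,000 guides plus about 300 controls, infect 12 million cells at 30% efficiency in each of three replicates. Select in about 2 µg/mL puromycin, always carry at least 3 million cells, and stay below a million per mL.

5. Create a ratio parameter in Diva from linear signals, with both clear of noise. Gate live singlets and check that the tails have similar scatter, or you may be sorting on size.

6. Book one slot per replicate. At 5,000 events per second, 40 million cells take just over two hours and should yield 2 to 3 million per bin. Use phenol red-free, riboflavin-free buffer with 10 mM glucose at constant temperature. Prepare fresh aliquots every 30 minutes and adjust the gates for drift.

7. Amplify all the DNA from each bin, alongside early and sort-day unsorted samples. Aim for 500 reads per guide and compare bins with MAGeCK, looking for several concordant guides per gene.

Hits with high NAD(P)H/flavin suggest impaired NADH oxidation. Low-bin hits suggest reduced substrate supply or faster oxidation, but may also be respiring poorly, since lasting defects such as impaired mtDNA replication can leave NAD(P)H low. That may not hold in K562, so check where your pilot knockouts land before labeling the bins.

NADPH and riboflavin handling also move the ratio, so retest hits individually and examine each channel separately, before and after a titrated dose of oligomycin. NAD(P)H should rise in respiring cells and barely move in deficient ones. Confirm by respirometry. If mitochondrial guides drop out by day twelve, sort earlier.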